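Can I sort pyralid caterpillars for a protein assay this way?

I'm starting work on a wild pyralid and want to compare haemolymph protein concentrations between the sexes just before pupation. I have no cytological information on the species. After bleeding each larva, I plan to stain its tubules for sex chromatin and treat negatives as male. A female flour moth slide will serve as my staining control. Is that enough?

No. That slide shows that the stain works, but you also need to know whether females of your species display a body at that age. Some moths retain a large one. In *Lobesia botrana*, however, it is distinct in third instars and tiny in fifth instars, with some female nuclei showing nothing. If active transcription of the W is what prevents a large body from forming, stronger staining would be unlikely to help.

Young larvae are the preferred starting material, but your assay needs old ones. Open enough at your assay stage to find roughly 20 with testes and 20 with ovaries. Give their tubules a short Carnoy fixation, stain in 1.5% lactic acetic orcein, and ask a labmate to hide the labels. Count the bodies in about 30 nuclei per animal, then reveal the sexes. Any overlap means you shouldn't sort by the stain, and I'd then see whether the gonads can be read in every larva.

For now, store each haemolymph sample separately and record the gonads straight after bleeding.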